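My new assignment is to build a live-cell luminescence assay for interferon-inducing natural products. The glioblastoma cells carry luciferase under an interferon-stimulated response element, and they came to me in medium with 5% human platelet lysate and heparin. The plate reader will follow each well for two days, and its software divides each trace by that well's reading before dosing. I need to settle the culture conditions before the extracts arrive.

Dividing by the starting light would hide any activation already present. Platelet lysate can engage IRF3, IFN-β and MxA in glioblastoma cells, so my reporter may start switched on, shrinking every ratio. Signalling survives dilution to 2.5%. I will give cells two or three passages in 10% fetal bovine serum (FBS), then compare undosed luminescence per cell across lysate, FBS and FBS with heparin, using FBS as the common reference. Since evidence is sparse, I will also check phospho-STAT1 and MxA. Screening starts in FBS once those cells are stably quiet yet interferon-responsive.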